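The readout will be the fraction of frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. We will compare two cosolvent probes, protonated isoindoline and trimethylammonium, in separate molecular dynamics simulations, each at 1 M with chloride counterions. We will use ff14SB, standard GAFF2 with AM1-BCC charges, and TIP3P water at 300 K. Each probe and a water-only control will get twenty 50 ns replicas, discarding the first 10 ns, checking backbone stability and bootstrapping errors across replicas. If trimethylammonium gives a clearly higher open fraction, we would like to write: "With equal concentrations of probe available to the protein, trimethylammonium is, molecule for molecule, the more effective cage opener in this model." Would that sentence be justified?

Your sentence needs the difference to be statistically real, to reflect cage opening, and to arise at equal available concentrations. Twenty replicas with errors bootstrapped across them address sampling noise, while the backbone checks and water control help separate induced opening from unfolding or ordinary breathing. The words "in this model" cover imperfect cation–π energetics.

Availability, however, rests only on your adding 1 M of each probe. That fixes the number in the box, but not the number free in solution. At 1 M, each probe has about 1.7 nm³, so neighbours are roughly 1.2 nm apart and meet constantly. Trimethylammonium is small, has no ring, and should stay largely dispersed. Protonated isoindoline has a flat aromatic surface that can stack. Its positive charge might seem to prevent this, but the screening length at this ionic strength is only about 0.3 nm, and chloride can bridge ammonium groups. Standard GAFF2 with AM1-BCC charges does not guarantee correct self-association under these conditions.

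Clustering is therefore a real, though unmeasured, risk. If much of the isoindoline sits in aggregates, trimethylammonium could give the higher open fraction simply because more of it is free, even if each free isoindoline molecule is as good an opener or better. Every replica would share that bias, so tight error bars and a stable backbone would not reveal it.

The open fractions alone would thus not justify the sentence. Use your existing trajectories to measure each probe's cluster sizes and free monomer concentration away from the protein over time, and keep your wording only if both remain dispersed at comparable free concentrations. Until then, write: "At a nominal concentration of 1 M, trimethylammonium produced a higher open-cage fraction than protonated isoindoline in this model."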